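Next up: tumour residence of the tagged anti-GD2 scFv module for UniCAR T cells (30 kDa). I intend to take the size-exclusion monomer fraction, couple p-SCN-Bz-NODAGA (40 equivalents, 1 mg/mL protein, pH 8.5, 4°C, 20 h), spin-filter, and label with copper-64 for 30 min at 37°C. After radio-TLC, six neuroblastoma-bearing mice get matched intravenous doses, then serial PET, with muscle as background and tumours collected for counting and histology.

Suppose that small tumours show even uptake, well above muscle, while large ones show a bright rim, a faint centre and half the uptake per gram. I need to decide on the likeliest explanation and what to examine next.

I'm comparing tumours that received the same tracer at the same dose, so I first ask what changes as they grow. Large tumours tend to have poorly perfused centres, raised interstitial pressure and necrosis. A 30 kDa protein clears quickly through the kidneys and has little time to reach such regions, while dead tissue still adds weight.

Could the chelators have damaged the module? Forty equivalents could modify lysines near the binding site or tag, or cause some aggregation after the sizing step, and radio-TLC would reveal neither. But any damage is shared by every mouse. To produce this pattern it would have to act differently in large tumours, which brings me back to their physiology. Weaker binding would, if anything, flatten a binding-dependent gradient. What doesn't cancel is the comparison with muscle, whose vessels are less leaky, so that contrast alone cannot establish GD2 specificity.

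I also wonder whether the tracer is captured by the first antigen it meets. That barrier acts over roughly tens to hundreds of micrometres around each vessel, so it would only leave a centre faint across millimetres if functioning vessels were already scarce there. Likewise, PET blurring could make small tumours look more uniform than they are, but it would lower their apparent uptake, and it cannot explain a twofold difference confirmed by counting.

My reading is poor central delivery with necrosis in the large tumours. I would next align autoradiographs with adjacent sections stained with H&E and for CD31 and GD2, using frozen tissue because paraffin processing extracts the ganglioside. In any remaining mice, I would inject Hoechst 33342 shortly before collection to mark perfusion. I expect activity to follow viable, perfused tissue, and the gap to narrow when uptake is expressed per viable mass. Only a viable, perfused but faint centre would turn me towards antigen loss.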